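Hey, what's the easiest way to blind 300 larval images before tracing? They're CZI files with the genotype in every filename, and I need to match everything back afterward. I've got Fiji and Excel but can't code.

Use the File Name Encrypter in Fiji's Blind Analysis Tools plugin, which makes randomly named copies and a key without any coding. Look for it under Help, Update, Manage Update Sites, then restart Fiji after installing.

Back up your originals, put all genotypes in one folder, and try five files first. Open the coded copies through Bio-Formats and check that the scale is intact. Also check window titles and slice labels, because CZI metadata can reveal the original name. If it does, have a labmate convert them to TIFFs with those labels removed before blinding.

If the plugin gives you trouble, a labmate can use Excel on Windows. They paste the file paths into column A using Copy as Path, shuffle by a =RAND() column, and put img001.czi through img300.czi in column B. With any quotation marks removed from A, they fill down ="copy """&A1&""" C:\blind\"&B1, create that folder, and paste the results into Command Prompt.

Either way, have someone else hold the key, and trace in coded-name order, since sorting by date can regroup genotypes. Tick Display Label under Set Measurements so each result carries its filename. When you've finished, including any exclusions, trim the labels to match the key and use XLOOKUP to bring the genotypes back.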